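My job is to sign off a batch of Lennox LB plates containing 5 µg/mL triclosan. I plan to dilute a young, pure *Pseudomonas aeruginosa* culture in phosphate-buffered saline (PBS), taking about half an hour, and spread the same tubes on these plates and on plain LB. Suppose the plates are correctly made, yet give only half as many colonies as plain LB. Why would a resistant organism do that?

The half hour in PBS is what catches my eye. That handling combined with triclosan lowers *P. aeruginosa* counts, and half is within the usual strain-dependent range. The plain plates would show that the missing cells could still grow. I can't say why it happens. PBS might sensitize the cells, or LB might supply something protective, but both are guesses. Handling a pure culture entirely in LB prevents the loss, so I would promptly retest the batch that way. For counting anything handled in PBS, I will specify Vogel–Bonner minimal agar without triclosan.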